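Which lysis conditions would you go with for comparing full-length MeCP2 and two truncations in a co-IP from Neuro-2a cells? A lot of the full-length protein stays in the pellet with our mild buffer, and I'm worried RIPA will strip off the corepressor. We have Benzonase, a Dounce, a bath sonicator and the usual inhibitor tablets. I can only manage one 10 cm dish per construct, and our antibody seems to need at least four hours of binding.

I'd use mild lysis with Benzonase. Full-length MeCP2 is probably staying on chromatin, so digestion should release it without the risks of RIPA.

Lyse each dish in 300 µL of 20 mM HEPES pH 7.5, 150 mM NaCl, 2 mM MgCl2, 0.5% NP-40 and 10% glycerol, with EDTA-free inhibitors, since Benzonase needs magnesium. Add about 250 U/mL Benzonase, pipette well, and rotate for an hour at 4°C. Skip the Dounce, which loses material at this scale. Spin at 16,000 g for 15 minutes, save 5% as input, and bind for four hours at 4°C, adding beads for the last hour. Wash quickly three times in the same buffer with 0.1% NP-40, and include an untransfected or IgG control.

Try this on a spare full-length well first, blotting equal proportions of supernatant and pellet for MeCP2 and the corepressor. If much remains insoluble, raise the NaCl to 300 mM after digestion for 20 minutes, spin, and dilute back to 150 mM, spinning again before the IP. A few short pulses in the ice-cold bath are the last resort.

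Tablets inhibit the proteasome poorly, so a truncation may degrade during binding and look like a weak binder. Check yours in spare wells by blotting the whole reaction, beads included, before and after binding, with 20 µg/mL MG-132 or DMSO. If MG-132 helps, add it fresh to all lysis and dilution buffers.

Treat all three constructs identically and normalise corepressor to its input and to captured MeCP2, because the truncations may extract more easily. Check that they both retain your antibody's epitope, and remember that full-length MeCP2 runs near 75 kDa, so truncations may overlap the heavy chain.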